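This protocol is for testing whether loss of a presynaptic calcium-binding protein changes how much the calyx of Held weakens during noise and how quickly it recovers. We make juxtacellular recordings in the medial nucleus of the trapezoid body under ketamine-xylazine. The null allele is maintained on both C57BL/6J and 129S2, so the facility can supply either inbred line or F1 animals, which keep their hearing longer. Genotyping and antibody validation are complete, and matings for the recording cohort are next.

1. **Breed pure C57BL/6J littermates.** This choice matters most. Principal neurons in the F1 fire about twice as fast in silence and show very little depression during sound, probably because their synapses are already depressed. Mutants and controls could both look flat despite a real difference.

2. **Record at 30–60 days and check auditory brainstem responses.** C57BL/6J mice lose high-frequency hearing with age, but young adults can still hear normally.

3. **Measure each cell's spontaneous rate.** Cells below 20 Hz have the most strength left to lose. They make up only a third to a half of recordings, so plan on two to three cells for each quiet one you need.

4. **Play 400 ms broadband bursts at 80 dB SPL.** These sustain firing near 150 Hz. Add a second burst after 40–1280 ms, in 4 s sweeps, to follow recovery.

5. **Measure the extracellular EPSP's maximum rate of rise.** Its peak merges with the spike and is unreliable. Divide the mean over the burst's final 50 ms by the pre-sound baseline.

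6. **Plot that ratio against spontaneous rate, and compare genotypes separately below and above 20 Hz.** The ratio is roughly (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate), where f is the fraction depleted per spike and τ is the recovery time constant. Fast cells sit closer to one, so pooling can hide much of an effect.

7. **Inspect the first controls.** Quiet wild-type cells should drop to about 60% of baseline, and wild-type recovery should have a time constant near 200 ms. Confirm that both firing rates are similar between genotypes, because faster resting activity alone mimics reduced depression.

The strain advice rests on few animals and one cross. Before changing background, age or anesthetic, measure spontaneous rates and depression in a pilot.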